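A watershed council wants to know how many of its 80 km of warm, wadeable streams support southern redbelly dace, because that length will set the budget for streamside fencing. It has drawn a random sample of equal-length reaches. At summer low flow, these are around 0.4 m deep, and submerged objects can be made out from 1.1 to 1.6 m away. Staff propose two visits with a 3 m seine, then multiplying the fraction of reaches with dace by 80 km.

A dace record requires two events: the reach is occupied, with probability ψ, and a visit reveals the fish, with probability p. Over k independent visits, an occupied reach stays blank with probability (1 − p)^k. The proposed calculation therefore has this expected value:

Apparent length = 80 km × ψ × [1 − (1 − p)^k].

Suppose, purely for illustration, that 40 km are occupied. Two visits give 17.5 km at p = 0.25 and about 35 km at p = 0.65. The budget thus depends heavily on p, and a model can correct for low p only imprecisely.

Now consider what sets p. Haze and fast current reduce it for both a seine and a snorkeler, so choosing the net escapes neither penalty. Depth raises it until about 0.4 m, but only for the snorkeler. Open-water minnows are often detected two to three times as readily by snorkeling, and an advantage can remain at about 1 m visibility. The procedure follows from this.

First, measure horizontal visibility and snorkel wherever it exceeds 1 m. Reserve capture for murkier or overly shallow reaches, or fish that must be identified in hand.

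Second, give every fish a chance to be seen. Have one or two observers in lanes ascend 100 to 200 m in good daylight at about 2 m per minute, covering all wadeable habitat and scanning the thinnest water on foot.

Third, separate p from ψ by visiting at least twice, recording clarity, depth, velocity and temperature. Evidence covers few species and only small seines, so check any doubtful target by snorkeling and then seining some reaches.

Fourth, fit an occupancy model with this detection term:

logit(p) = method × (species + clarity + depth + depth²) + velocity + temperature.

Here × includes main effects and interactions.

Finally, examine (1 − p)^k and its interval, adding visits or another method where it remains large. Base the budget on 80 km times the estimated ψ, with its uncertainty.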